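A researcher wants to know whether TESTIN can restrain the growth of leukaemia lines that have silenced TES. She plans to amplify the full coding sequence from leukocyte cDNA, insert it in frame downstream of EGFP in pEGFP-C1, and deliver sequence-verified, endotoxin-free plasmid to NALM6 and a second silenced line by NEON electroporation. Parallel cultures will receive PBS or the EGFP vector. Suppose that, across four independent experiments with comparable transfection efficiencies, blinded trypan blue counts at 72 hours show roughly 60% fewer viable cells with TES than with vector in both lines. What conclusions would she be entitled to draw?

Electroporating plasmid DNA into lymphoid cells can itself kill many of them, so the informative comparison is with the EGFP vector, which shares the pulse, the foreign DNA and the fluorescent protein. For delivery to explain the result, the TES plasmid would have to be much more damaging to introduce. Its insert only increases the size from about 4.7 kb to roughly 6 kb, the DNA is endotoxin-free, and transfection efficiencies are comparable. That modest difference is very unlikely to cost a further 60% of viable cells across two lines and four experiments. The PBS cultures will show how much the vector itself costs.

She can therefore conclude that expressing TESTIN, as an EGFP fusion, restrains the growth of both TES-silenced lines, leaving about 40% as many viable cells as vector at 72 hours. This supports a growth-suppressive role and is consistent with silencing giving these cells an advantage. Viable counts measure net growth, so the reduction could reflect more death, slower division or both.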